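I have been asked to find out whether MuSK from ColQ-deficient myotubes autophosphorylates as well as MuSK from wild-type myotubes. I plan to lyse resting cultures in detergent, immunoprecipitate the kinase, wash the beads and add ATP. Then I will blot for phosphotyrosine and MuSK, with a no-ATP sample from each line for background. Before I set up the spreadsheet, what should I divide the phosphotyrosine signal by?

A total MuSK band counts surface and internal receptors together, while agrin given to living cells reaches only those on the surface. That matters with these very lines. Cultured myotubes without ColQ have normal total MuSK but roughly 40% less exposed, so their agrin-induced phospho/total looks normal although phosphorylation calculated per surface receptor is substantially higher. If I were stimulating intact cells, I would biotinylate parallel unstimulated dishes and report the ratio both before and after dividing by relative surface MuSK.

My reaction, though, takes place on beads. The detergent will have dissolved the membranes before any ATP goes in, so a receptor that used to be internal is as accessible as one that used to face the medium. The MuSK band from the beads therefore represents the pool available to react. Dividing by a surface level would inflate the deficient line's value for no reason.

I will divide phosphotyrosine by total precipitated MuSK in each lane, subtract the matching no-ATP ratio, and express the result relative to wild type.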